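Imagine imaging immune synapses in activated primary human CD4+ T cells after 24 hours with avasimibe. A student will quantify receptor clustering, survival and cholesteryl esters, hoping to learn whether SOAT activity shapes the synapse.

**1. What would those measurements overlook?**

Avasimibe also suppresses glucosylceramide synthase here. The plasma membrane loses hexosylceramide and gains ceramide, which could alter clustering.

**2. What should the student add?**

She should measure both lipids and image vehicle, avasimibe, pactimibe and eliglustat groups together. Pactimibe spares the synthase and should deplete esters equally without toxicity. Eliglustat, unlike PDMP, blocks the synthase selectively.

**3. How does she decide?**

If both comparators mimic avasimibe, both enzymes may contribute. She should favour the synthase if only eliglustat does, and SOAT if only pactimibe does, with sphingolipids unchanged.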